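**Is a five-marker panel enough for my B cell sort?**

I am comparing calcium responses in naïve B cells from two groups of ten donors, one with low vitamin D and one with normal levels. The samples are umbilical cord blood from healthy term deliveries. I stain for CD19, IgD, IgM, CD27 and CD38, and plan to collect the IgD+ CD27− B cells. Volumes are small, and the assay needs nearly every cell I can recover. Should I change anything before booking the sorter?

**Best answer**

Your conventional gate is suitable.

The time to worry about it is when donors have an established memory compartment. Some memory cells fall within IgD+ CD27−, and if one group has more of them, a difference in mixture can pass for a difference in naïve cell behaviour. Gates drawn computationally on sequencing-based protein data can be nearly a third memory, although fluorescence sorts appear far cleaner. Nobody knows why, and results vary between labs. With adult blood, I would have you count receptor mutations in each donor's fraction, since rerunning the sorting markers cannot establish identity.

Your cells, however, come from healthy newborns. Cord blood B cells are overwhelmingly naïve or transitional, so neither group has an appreciable memory population to leak into the gate. Go ahead as follows.

1. Process both groups with the same delay after collection, and include both on each sorting day.
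2. Gate live, single CD19+ cells, then select IgD+ CD27− events.
3. Decide beforehand whether to include CD38-high transitional cells, which are plentiful in cord blood, and apply that rule to everyone.
4. Rerun a small aliquot to confirm that the instrument collected what you selected. Your staining files will also let you check that memory-like events are as scarce as expected.
5. Rest all samples equally before stimulation. Antibodies against IgM and IgD can affect receptor signalling, so confirm in a pilot that stained cells still respond.
6. Measure calcium responses and compare the groups with the donor as the unit of replication.

Leave out additional CD20, CD21 and CD24 purity gates. They are an option for demonstrated memory contamination, have only been evaluated computationally, and do not remove its link with disease. Here they would cost you scarce cells with almost nothing to remove.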